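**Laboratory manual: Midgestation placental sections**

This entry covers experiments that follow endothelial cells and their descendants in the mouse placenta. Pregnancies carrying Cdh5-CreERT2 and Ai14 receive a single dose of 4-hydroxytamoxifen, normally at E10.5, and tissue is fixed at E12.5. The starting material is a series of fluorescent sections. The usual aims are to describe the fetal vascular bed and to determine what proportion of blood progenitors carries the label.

1. **Expect labeling beside both circulations.** Sinusoidal giant cells and syncytiotrophoblast I (SynT-I) are labeled on the maternal side. Unlabeled SynT-II separates them from labeled fetal endothelium. Total tdTomato area therefore overstates the vascular bed.
2. **Resolve both syncytia confocally.** Use MCT1 for SynT-I and MCT4 for SynT-II, because staining only MCT4 makes trophoblast appear spared.
3. **Define vessels with Endomucin or CD34 on adjacent sections.** A red lining alone could enclose maternal blood.
4. **Score progenitors by c-Kit, nuclear RUNX and location within a fetal vessel.** Giant cells can also be red and c-Kit-positive.
5. **Divide double-positive cells by all marker-positive cells.** This keeps identity independent of the reporter. Use length or area for syncytia. Expect around 70% of progenitors to be labeled.
6. **Qualify claims about origin and function.** The pulse also marks aortic endothelium, so progenitors may have migrated in, and knockout phenotypes may involve trophoblast.
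7. **Repeat these stains when conditions change.** The evidence is sparse, and timing matters: an E7.5 pulse labels little labyrinth endothelium.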